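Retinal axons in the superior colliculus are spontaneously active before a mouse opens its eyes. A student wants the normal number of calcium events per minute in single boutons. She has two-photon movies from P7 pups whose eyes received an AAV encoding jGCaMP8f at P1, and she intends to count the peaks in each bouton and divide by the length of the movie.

A bouton supplying N photons per frame has shot noise √N. A fractional brightening a adds aN photons, giving a signal-to-noise ratio of a√N. Detection at two standard deviations therefore requires a > 2/√N. Quartering expression doubles the smallest detectable event, so peak counts depend on labelling.

For baseline rates, prioritise a well-expressing transgenic line, even with an older sensor. This vector may prove adequate in retina, but check it against that reference and plot rate against bouton brightness. Until then, treat the viral counts as minimum estimates.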